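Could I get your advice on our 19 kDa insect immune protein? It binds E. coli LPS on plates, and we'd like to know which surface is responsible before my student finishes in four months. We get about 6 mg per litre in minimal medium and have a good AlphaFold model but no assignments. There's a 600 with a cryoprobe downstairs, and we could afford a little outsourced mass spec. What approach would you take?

I'd use the model to design surface mutants and test their binding, with one outsourced HDX-MS comparison if the quote allows. Assignment is feasible, but could take half your time, and LPS aggregates often erase peaks without revealing a site.

- In weeks 1 and 2, pick two or three candidate patches, looking for conserved clusters of Lys and Arg beside exposed aromatics, or the sugar site if it's a lectin fold. Make the plate assay quantitative, and compete with smooth LPS, Ra-LPS, Re-LPS and lipid A to learn which part is recognised.
- In weeks 3 to 8, make eight to twelve mutants, each changing two or three neighbouring residues to Ala or Glu. Include an equivalent charge change on another face, because simply reducing positive charge can weaken LPS binding. Ordering the genes saves time.
- Send wild-type protein for HDX early, with and without excess LPS. Ask the facility to confirm peptide coverage and that they accept lipid samples. Expect peptide resolution, and remember that protection can be indirect.
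- In weeks 9 to 12, split the hits into single mutants, measure full binding curves and confirm in solution, for example with fluorescent LPS. Record 15N HSQCs at about 100 µM to show that inactive mutants are folded, which needs no assignments.

That leaves a month for repeats and writing. A convincing result is several adjacent mutations that weaken binding while the fold and the control mutant's binding survive.

I'd switch to NMR mapping if a soluble sugar fragment competes on the plates and gives clean HSQC shifts in the first month. Two litres of double-labelled culture should supply a 0.5 mM sample, with roughly a week of acquisition and two or three of analysis. If HDX proves impractical, lysine footprinting with and without LPS is a reasonable substitute for a basic site.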